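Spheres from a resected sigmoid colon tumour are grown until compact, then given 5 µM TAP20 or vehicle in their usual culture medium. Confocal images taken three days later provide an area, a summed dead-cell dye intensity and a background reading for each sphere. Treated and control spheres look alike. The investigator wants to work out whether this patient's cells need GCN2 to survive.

Start with the pixels. Each records dye plus background, so the death signal is F = integrated density − (area × mean background).

Next consider geometry. Outer cells consume incoming nutrients, so inner cells can need GCN2 even in rich medium. Calculate F separately for core and rim.

Finally, a dependent cell stains only if it actually dies. The common supplement Y-27632 can prevent that death, making dependence and resistance look identical however many replicates are imaged. Separating them requires washing formed spheres and measuring two differences at 72 hours:

D₁ = F(drug with Y-27632) − F(vehicle with Y-27632)

D₀ = F(drug alone) − F(vehicle alone)

Provided withdrawal is tolerated and size and compaction match, a clearly positive core D₀ with D₁ near zero indicates masking. Measure both yourself, because support is thin and laboratories' findings are mixed.

If both are near zero, check TP53, whose function this killing apparently requires, and test whether the drug blocks starvation-induced ATF4. Death under glutamine restriction cannot settle the question. Both killing and protection are reported, which makes that test exploratory.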